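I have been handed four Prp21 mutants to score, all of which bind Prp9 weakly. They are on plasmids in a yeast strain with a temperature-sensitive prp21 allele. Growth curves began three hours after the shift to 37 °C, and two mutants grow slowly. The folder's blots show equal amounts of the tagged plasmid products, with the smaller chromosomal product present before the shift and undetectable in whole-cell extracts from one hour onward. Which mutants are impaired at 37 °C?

I would distrust these curves if the inactivated protein stayed around. It could then keep Prp9 away from a weak binder or, if it assembled with itself, prop up a faulty one. Labs differ on such effects, so it is worth checking each strain. Here the blots already answer that question, because chromosomal Prp21 disappears well before measurements start. A separate depletion host would add nothing. I will fit growth rates as usual, divide by the rate with the wild-type plasmid, check against empty vector, and report reproducibly slow mutants as impaired at 37 °C.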